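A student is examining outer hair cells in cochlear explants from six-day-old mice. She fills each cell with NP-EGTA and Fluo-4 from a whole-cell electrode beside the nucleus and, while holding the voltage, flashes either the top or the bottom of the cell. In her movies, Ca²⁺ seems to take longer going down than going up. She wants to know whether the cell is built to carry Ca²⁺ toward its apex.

Question 1: Do her movies establish a preferred direction?

They do not. The slower signals are the ones approaching the electrode, which removes native buffers and continually replenishes a Ca²⁺ chelator, the cage itself. Such loading can cut speed to about a third and create a roughly twofold asymmetry. A sink at the pipette is the likely explanation, although it is unproven.

Question 2: Which experiment should she do?

She should flash cells that have never been patched. She can load them for 40 minutes at 37°C in DMEM with 20 µM NP-EGTA AM, 20 µM Fluo-4 AM, and 250 µM sulfinpyrazone. After three L-15 rinses, she should image at once at room temperature, uncage at either pole, and obtain speed from the slope of distance versus half-rise time.

Question 3: How can she compare directions without knowing the internal concentrations?

She should match response amplitudes within one loading batch. If the gap disappears, her original asymmetry probably came from the recording conditions, though a small real difference could remain.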